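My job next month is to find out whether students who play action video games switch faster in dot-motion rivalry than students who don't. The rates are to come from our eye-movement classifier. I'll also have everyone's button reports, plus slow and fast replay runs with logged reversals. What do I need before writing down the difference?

I need agreement, which a high correlation won't guarantee. At least one nystagmus classifier correlates well yet overcounts slow switchers and undercounts fast ones.

I'll plot our rates against buttons and against logged reversals, separating players from non-players. If they follow the identity line, I'll report the gap normally. If both groups share one flattened slope and offset against each reference, I'll call it probably too small. If errors differ, or I can't tell, it could be off either way, so I'll give raw rates and confirm it with another measure.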